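Disabling a process often leaves a remainder, which a permissive setting or sensitive test can magnify.

One weakened strain of the parasite Toxoplasma fails to grow in culture unless given uracil. It nevertheless multiplies slowly in immunodeficient mice, probably by using traces of uracil in their tissues. Its description as non-replicating depends on where it is tested.

Similarly, the antibacterial protein colicin N needs a surface sugar to make E. coli leak. Mutants unable to attach the sugar don't leak, but those with a disrupted supply leak almost normally, possibly because a few receptors suffice.

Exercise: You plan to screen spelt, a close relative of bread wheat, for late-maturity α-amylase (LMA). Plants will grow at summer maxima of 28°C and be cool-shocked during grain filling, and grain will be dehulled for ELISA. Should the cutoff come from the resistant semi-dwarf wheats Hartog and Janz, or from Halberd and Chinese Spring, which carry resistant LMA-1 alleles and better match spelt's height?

Solution: The tall standards resemble both mutants in having an altered gene that invites us to expect nothing. Warmth followed by shock is the setting in which they can respond anyway, although the mechanism is unproven. Their cutoff could then clear susceptible spelt. Evidence in wheat is mixed across labs, and the consequence for spelt is only a suspicion.

Choose Hartog and Janz for their record of staying low after shock. That record is no guarantee, so verify them each run by replicating all four wheats and susceptible controls with and without shock. If Hartog and Janz hold steady and shocked susceptibles read clearly higher, derive the cutoff from that shocked pair. Retest tall spelts that fail narrowly.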